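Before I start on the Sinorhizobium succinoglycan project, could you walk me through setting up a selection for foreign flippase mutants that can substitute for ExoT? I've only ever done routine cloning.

I'd build a strain in which making succinoglycan is toxic unless a flippase works. Without ExoT, lipid-linked subunits should accumulate and tie up the carrier needed for cell wall synthesis. Controlling ExoY, the priming transferase, lets you switch that stress on when you choose.

Start with an overproducing derivative of S. meliloti Rm1021, such as exoS96, since ordinary production may be too low to kill. Delete exoY first, then exoT, keeping both deletions in frame. Use a sacB suicide vector such as pJQ200SK with 700 bp flanks, selecting integration on gentamicin (about 50 µg/ml) and excision on 5 to 10% sucrose. Then restore exoY under a tight promoter, such as the taurine-inducible tauA promoter. Plasmids go in by triparental mating with a helper such as pRK600, and streptomycin at 500 µg/ml removes the E. coli. Colonies take three to five days at 30 °C.

Before making a library, spot dilutions of strains carrying exoT, empty vector or the unmutated foreign gene on a low-copy, broad-host-range plasmid across several inducer concentrations. You want healthy growth with exoT and roughly 10,000-fold lower survival for the other two. If the foreign gene already rescues, lower its expression.

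Next, use error-prone PCR to introduce one to three mutations per gene, aiming for at least 100,000 clones. Mate the pool in without inducer, freeze some, and plate about ten times the library size on inducing LB with 2.5 mM each of magnesium sulfate and calcium chloride, plus 0.02% Calcofluor. Pick colonies that fluoresce under long-wave UV, since dark survivors have usually just shut down synthesis. Move each plasmid into fresh selection strain before sequencing.

Weak variants may survive induced exoY yet fail with native exoY, even if both strains make similar amounts of polymer with ExoT. So test every hit in single copy at the exoT locus of a strain with native exoY, keeping an inducible exoT switched on during construction. Then withdraw inducer and compare growth and fluorescence with your controls. For those that pass, remove the inducible copy to exclude leaky expression.

If you can't get clean killing, screen for restored fluorescence in a plain exoT deletion. It handles fewer clones but is much easier to build, so it also makes a good pilot.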